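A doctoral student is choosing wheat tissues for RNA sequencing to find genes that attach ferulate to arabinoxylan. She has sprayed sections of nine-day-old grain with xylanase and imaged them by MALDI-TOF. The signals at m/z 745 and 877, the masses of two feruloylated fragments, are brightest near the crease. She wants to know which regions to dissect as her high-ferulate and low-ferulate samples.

**Can these images guide the dissection?**

They cannot yet. Young arabinoxylan is heavily acetylated, and the M+2 isotopes of acetylated fragments at 743 and 875 mask the faint feruloylated peaks. She could end up selecting genes associated with acetylation.

**What should she do first?**

She should digest fresh sections with xylanase plus an acetylxylan esterase that spares ferulate, increasing the esterase until the 42 Da ladders disappear.

**When can she choose regions?**

Once 743 and 875 vanish while 745 and 877 remain, she can rank regions by their feruloylated-to-nonferuloylated signal ratio.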